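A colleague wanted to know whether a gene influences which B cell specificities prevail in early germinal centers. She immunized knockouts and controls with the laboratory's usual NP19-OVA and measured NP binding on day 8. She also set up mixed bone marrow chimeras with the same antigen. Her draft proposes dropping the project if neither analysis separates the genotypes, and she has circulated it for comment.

Neither analysis could justify dropping it. With that much hapten, OVA binders are typically a tiny minority, so even a gene that strongly restrains dominance may look irrelevant. The chimeras inherit the same antigen problem. They also ask whether mutant cells beat wild-type cells, which can be untrue even when the balance of specificities changes.

She should repeat the immunization under conditions where both specificities have a foothold. Wild-type pilots should identify an OVA-favoring batch, around three NP per molecule, and an NP-favoring batch, around nine, each retaining a measurable minority. Both genotypes then receive each batch in separate groups.

On day 8, she should measure NP-PE and OVA tetramer binding among live B220+ Fas+ GL7+ cells. For every mouse, she should divide the frequency of whichever specificity leads in controls by that of the other. Loss of a restraint predicts a larger ratio with both batches, although the winner reverses.

Support for this design rests on a single gene, so she should also check naive precursor frequencies and use B cell-specific deletion to test whether any effect is intrinsic.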